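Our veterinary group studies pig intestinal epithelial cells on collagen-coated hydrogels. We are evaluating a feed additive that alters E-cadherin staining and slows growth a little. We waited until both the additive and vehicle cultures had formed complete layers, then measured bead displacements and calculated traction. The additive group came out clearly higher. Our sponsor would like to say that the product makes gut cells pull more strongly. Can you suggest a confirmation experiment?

That claim could credit the additive with a change that actually happened in your controls. Untreated epithelial cells can shed something like two thirds of their traction between 80% coverage and closure. If supplemented cells remain at a middle value throughout, they will look stronger in complete layers and weaker in incomplete ones. Repeating your present comparison cannot reveal this.

The essential change is to test four conditions side by side: vehicle and additive, each at about 80% and fully closed.

First, work out seeding densities that bring all four to target on the same day with equal exposure. The slower additive cultures will probably need more cells. Try some intermediate coverages to find where vehicle traction changes.

Next, prepare two or three gels per condition in each of at least three independent experiments, increasing this if the pilot is noisy. Log coverage and cell density for every field, and never count a field with small gaps as closed.

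Reconstruct all maps with the same settings. Within the area occupied by cells, calculate T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. Average fields within gels and gels within experiments. For each state take E = ln(T_additive / T_vehicle), then estimate E_closed − E_80% and its confidence interval across experiments.

Finally, draw absolute traction against coverage for both groups. If vehicle falls and additive stays level, tell the sponsor that treated cells lack the usual drop at confluence. Confirm that the level response has a tight interval and sits above measurement noise, and plot against density too, since slower growth may reduce crowding. If the additive is higher in both states, you can report increased traction in both.

The basis for expecting a reversal is slim and its mechanism is unknown. These four conditions will show whether it occurs in pig intestinal cells.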